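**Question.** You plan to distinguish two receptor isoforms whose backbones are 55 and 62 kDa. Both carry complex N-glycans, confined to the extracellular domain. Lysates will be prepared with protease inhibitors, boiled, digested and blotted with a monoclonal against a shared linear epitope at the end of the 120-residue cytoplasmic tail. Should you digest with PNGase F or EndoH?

**Model answer.** Proteolysis could mimic a shorter isoform, but inhibitors and boiling make it unlikely.

A single antibody is being asked to recognise a chemically altered target, and if processing changes the feature it binds, material that is present can seem missing. PNGase F converts glycosylated asparagines to aspartates, which is probably why it can extinguish the signal from an epitope spanning such a site. That requires a converted residue within or beside the epitope. Here the antibody binds the far end of the cytoplasmic tail, remote from every glycan, and its binding sequence is untouched.

Choose PNGase F, since EndoH would leave the complex glycans attached. Digest the denatured lysates by the standard protocol, run them beside untreated material, and identify the isoforms from the sharpened bands near 55 and 62 kDa.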